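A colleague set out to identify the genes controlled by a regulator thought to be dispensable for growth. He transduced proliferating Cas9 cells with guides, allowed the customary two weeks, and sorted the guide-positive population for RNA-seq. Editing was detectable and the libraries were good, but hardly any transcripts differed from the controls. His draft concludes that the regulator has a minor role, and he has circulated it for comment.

The harvest date leaves that conclusion open. A substantial response can arise within three to five days and disappear by the seventh, possibly through overgrowth of functional cells or adaptation. Neither sorting nor apparent dispensability prevents this.

The draft should say that an earlier response may have been missed. He should then repeat around day 4 (day 2 should the gene prove essential), with matched controls and a measure of protein loss. Findings differ among laboratories, so he should also sample neighbouring days and day 7 to learn whether his cells behave this way.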